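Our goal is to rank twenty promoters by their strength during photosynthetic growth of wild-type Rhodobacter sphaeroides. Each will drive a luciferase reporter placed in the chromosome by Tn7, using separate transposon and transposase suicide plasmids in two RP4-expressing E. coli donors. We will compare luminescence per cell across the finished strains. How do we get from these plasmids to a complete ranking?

Add an E. coli conjugal helper carrying pEVS104 to every mating from the outset. A ranking needs a reading for each promoter, each reading needs a strain, and each strain needs an integrant. The two donors alone can deliver no integrants in wild-type R. sphaeroides, despite their RP4 machinery, whereas including the helper recovers them for reasons still unexplained. Should colonies stay scarce, pre-express tnsABCD in the recipient from the curable plasmid pTNS++, which greatly improves on triparental recovery. Confirm insertions by junction PCR, cure pTNS++ if used, and then measure luminescence.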